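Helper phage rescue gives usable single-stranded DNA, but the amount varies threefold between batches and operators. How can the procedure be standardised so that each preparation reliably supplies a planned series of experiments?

Standardise the infection first, since cell density and helper dose usually cause most of the variation, and then make batches large enough that one covers a whole series.

1. Prepare single-use glycerol stocks of one good clone, selected for both phagemid and F′, and aliquot one titred lot of helper.

2. Fix the medium, flask and shaking, for example 200 mL of 2xYT with carbenicillin in a 1 L baffled flask at 37 °C and 250 rpm.

3. Infect the final volume at a measured OD600 of about 0.6 and MOI 3 to 5. For M13KO7, add kanamycin to 50 µg/mL after 60 minutes, and harvest 16 hours later. With this helper in DH12S, yield tends to follow the number of cells initially infected, so infecting early or diluting afterwards can cut it sharply. This doesn't hold everywhere, so compare densities and dilution in small cultures before fixing your protocol.

4. Clarify twice, precipitate with 4% PEG 8000 and 0.5 M NaCl for an hour on ice, and use fixed spin settings.

5. Read the resuspended phage at 269 nm before extraction, and stay within any column's capacity. Low phage readings implicate the culture or precipitation, while normal readings with little DNA implicate extraction.

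6. Accept each batch on its gel appearance, an A260/A280 near 1.8 and a functional test against the previous lot.

Size the culture from your worst recent yield plus 30%, pool the preps that pass, and freeze single-use aliquots. If operators still differ, have them process halves of one culture, which shows whether the difference arises before or after harvest.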